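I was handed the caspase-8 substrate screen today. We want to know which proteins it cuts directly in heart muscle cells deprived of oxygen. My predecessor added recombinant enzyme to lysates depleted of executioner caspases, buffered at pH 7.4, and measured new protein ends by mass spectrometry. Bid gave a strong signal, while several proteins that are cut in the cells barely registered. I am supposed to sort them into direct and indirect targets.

My first impulse is to label the weak hits indirect. But these cells acidify without oxygen, and the spectrometer can only report what happened in the tube. Deeper sampling would measure the same neutral reaction more precisely, and Bid tells me little about the conditions that other substrates need.

Gasdermin E is my warning. Ordinary buffer makes it look like a poor caspase-8 target, yet cutting improves substantially at pH 6.5, and caspase-3 seems dispensable in acidified cells. Both enzymes cut after Asp270, so even an exactly mapped end cannot name the protease. The support for the acid effect is modest, and I cannot assume that my candidates share it.

I will measure cytosolic pH during oxygen deprivation and split one lysate across that range, starting with 7.4, 7.0 and 6.5. I will check each pH after mixing and hold dose and time constant. Each condition needs a partner without added enzyme, especially since acid can favor cathepsins. Hits that strengthen will go on to purified digests with inhibitor and site-mutant controls, followed by separate caspase knockdowns. Every assignment will carry its pH.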